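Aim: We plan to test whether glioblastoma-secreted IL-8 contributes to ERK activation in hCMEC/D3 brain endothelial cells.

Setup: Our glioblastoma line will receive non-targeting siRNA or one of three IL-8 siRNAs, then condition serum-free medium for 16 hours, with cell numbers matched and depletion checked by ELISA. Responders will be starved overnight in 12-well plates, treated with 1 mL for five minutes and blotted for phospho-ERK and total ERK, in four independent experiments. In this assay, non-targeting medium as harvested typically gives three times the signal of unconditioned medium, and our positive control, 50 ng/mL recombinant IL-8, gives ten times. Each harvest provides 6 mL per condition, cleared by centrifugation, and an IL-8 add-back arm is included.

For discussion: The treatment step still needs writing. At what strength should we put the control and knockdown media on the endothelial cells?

Our non-targeting medium gives about three times the unconditioned signal, while recombinant IL-8 gives ten times. The main reason to dilute conditioned medium would be saturation, since a knockdown could then remove most of the IL-8 without lowering phospho-ERK. Our numbers argue against that. The cells and the blot can both report a much larger response to this very ligand, so we should have room to see a fall. Dilution would probably just shrink a modest window. If IL-8 accounts for half of the rise, we are already looking for a change from threefold to twofold.

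Concentrating the medium might widen that window, but a spin filter would also enrich other secreted growth factors, and a small chemokine like IL-8 could stick to the membrane or pass through it. We have no need to take that risk when the medium works as harvested. Volume is no constraint either, since 6 mL covers a 1 mL treatment, the add-back and the ELISA.

Transfection can stress the glioblastoma cells and change what they secrete, but the non-targeting medium shares that history. An individual siRNA could also silence something besides IL-8, which is what our three sequences and the add-back are there to reveal. Replacing the medium can itself activate ERK in endothelial cells within five minutes, but the unconditioned control gets the same disturbance. Serum is absent, cell numbers are matched and debris is spun out, so none of these is likely to produce a false difference.

We can be fairly confident about the dose, although a small IL-8 contribution could still be hard to resolve in four experiments. We will apply both control and knockdown media undiluted and unconcentrated, at 1 mL per well for five minutes.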